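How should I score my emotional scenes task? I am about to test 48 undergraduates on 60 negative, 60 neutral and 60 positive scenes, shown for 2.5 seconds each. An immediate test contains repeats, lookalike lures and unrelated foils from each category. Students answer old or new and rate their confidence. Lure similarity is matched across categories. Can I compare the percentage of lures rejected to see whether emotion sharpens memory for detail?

Add a "similar" button before you start. A student can reject a lookalike kitchen because she sees that it has changed or because the first kitchen never comes to mind. Neither confidence ratings nor matched lures separate those cases, and counting rejections can put neutral scenes first where counting "similar" answers puts them last.

Tell everyone, in identical words, that "old" means identical, "similar" means resembling a studied scene and "new" means completely new. Compute P(similar | lure) − P(similar | foil) per student and category, and run your repeated-measures comparison on that. Recognition is a separate score, P(old | target) − P(old | foil), where targets are your repeats. You can list P(new | lure) − P(new | target) alongside, but do not call it success.

Then inspect the remaining lure answers. Excess "old" points to confusion with the original, and excess "new" points to failed retrieval. Finally, get independent arousal ratings for every picture before crediting valence, since negative scenes are often more arousing.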